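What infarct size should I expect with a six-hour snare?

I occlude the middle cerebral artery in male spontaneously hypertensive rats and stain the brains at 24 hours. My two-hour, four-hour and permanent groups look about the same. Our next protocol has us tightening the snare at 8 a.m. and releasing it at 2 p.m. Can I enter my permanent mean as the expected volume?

Your volumes level off because reflow has stopped rescuing tissue by two hours. Harm from reflow can start hours afterward, so permanent occlusion is no upper limit. For release at six hours, plan on roughly 1.5 times your permanent mean. Leakage through a damaged blood-brain barrier is a possible but unproven cause. Results vary between labs, so pilot six-hour release alongside permanent occlusion, watch the artery refill, and measure both groups 24 hours after onset. Judge any treatment against vehicle rats also released at six hours.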